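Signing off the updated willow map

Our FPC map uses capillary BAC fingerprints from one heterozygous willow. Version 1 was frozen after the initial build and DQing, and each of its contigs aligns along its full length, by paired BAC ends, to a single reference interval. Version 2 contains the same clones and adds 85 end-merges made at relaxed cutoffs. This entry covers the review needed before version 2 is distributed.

Contigs retaining about 20% or more questionable (Q) clones deserve priority when the initial build is unverified, because strongly supported false joins can outlast the DQer. Here, independent anchors have already cleared every starting contig. Only the merges are untested, so carry out an ordinary merge review.

1. List the 85 merges with the loosest first, because those have the least fingerprint support.

2. Look up the reference intervals of both partners. A true merge should connect adjacent or overlapping intervals.

3. Undo merges linking different chromosomes or distant regions, provided at least two clones support each location. A lone discordant clone may merely be misassigned.

4. Do not call a merge chimeric when its partners cover the same interval, because allelic clones can assemble separately.

5. Confirm that every resulting contig occupies one region, so that no error is passed to users.

Ranking by Q fraction adds nothing here. Its record across laboratories is mixed, so check it against anchors before relying on it for another map.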